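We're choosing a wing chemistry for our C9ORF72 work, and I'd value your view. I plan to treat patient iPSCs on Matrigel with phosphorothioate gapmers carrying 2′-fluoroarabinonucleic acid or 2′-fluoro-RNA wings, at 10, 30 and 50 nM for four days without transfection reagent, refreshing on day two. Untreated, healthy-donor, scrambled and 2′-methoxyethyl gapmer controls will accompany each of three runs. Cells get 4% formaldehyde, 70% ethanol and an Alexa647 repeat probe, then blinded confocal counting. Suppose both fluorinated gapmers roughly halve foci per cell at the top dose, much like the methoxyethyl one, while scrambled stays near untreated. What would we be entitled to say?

Toxicity is the first alternative to consider. Phosphorothioate backbones bind proteins, including growth factors in the medium, and 2′-fluoro wings can increase binding to nuclear proteins. However, 50 nM without transfection reagent is a mild exposure, and adsorption to Matrigel or plastic would lower it further. Sickness would have to halve foci in the remaining cells while sparing scrambled-treated cultures, and mimic the effect across three chemistries. That is unlikely, particularly if cell density and nuclear morphology are preserved.

The staining steps raise a narrower issue. Formaldehyde retains RNA and some oligonucleotide, while ethanol opens membranes and could release endosomal gapmer. If the gapmers target the repeat itself, they could compete with the Alexa647 probe, which a scrambled sequence would not reveal. Hiding half the foci would require substantial coverage of long repeats despite low dosing and washing, and gapmer bound in living cells should recruit RNase H. Masking is therefore the less likely explanation, and it does not apply to flanking targets. Healthy-donor cells account for nonspecific probe signal.

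The supportable statement is that both fluorinated gapmers reduce detectable repeat RNA foci by about half at 50 nM after four days of unassisted uptake, in a sequence-dependent manner and comparably to the methoxyethyl gapmer under these conditions. Both remain reasonable candidates, with neither shown to be superior. Claiming RNA degradation would additionally require measuring repeat-containing transcripts, especially for repeat-targeting sequences, and the final choice should rest on potency and tolerability in patient neurons.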